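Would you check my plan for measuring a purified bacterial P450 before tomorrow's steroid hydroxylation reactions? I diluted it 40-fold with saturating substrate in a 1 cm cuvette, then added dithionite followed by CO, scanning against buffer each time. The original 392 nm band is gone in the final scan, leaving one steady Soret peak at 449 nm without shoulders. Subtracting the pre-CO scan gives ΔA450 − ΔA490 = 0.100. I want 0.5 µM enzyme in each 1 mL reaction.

The standard calculation divides the CO difference signal by 91 mM⁻¹ cm⁻¹, and its weakness is that it misses any enzyme left unreduced. This matters for CYP11B1, which dithionite reduces only in part despite saturating substrate. For that enzyme, one uses 5 mM Cymal-5 in place of substrate and verifies conversion in absolute spectra, or measures the substrate-saturated ferric form with ε393 = 96 mM⁻¹ cm⁻¹.

Your scans against buffer already rule that problem out. Unreduced, substrate-bound enzyme would have left a band near 392 nm, and yours disappeared. The steady peak without a 420 nm shoulder also gives no sign of decay to inactive P420. Go ahead with the ordinary calculation.

1. The cuvette contains 0.100 / 0.091, or about 1.10 µM P450.
2. Multiplying by 40 gives a stock concentration of about 44 µM.
3. Each reaction needs 0.5 nmol, so include 11.4 µL of stock in a final volume of 1 mL.

You need no extra detergent or second assay, and you can use this concentration to calculate turnover.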